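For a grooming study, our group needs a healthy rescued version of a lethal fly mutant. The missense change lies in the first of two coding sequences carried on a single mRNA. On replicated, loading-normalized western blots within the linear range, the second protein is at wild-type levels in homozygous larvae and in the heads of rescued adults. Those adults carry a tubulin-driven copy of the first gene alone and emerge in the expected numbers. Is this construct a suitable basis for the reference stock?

Each band on these blots reflects protein from the native locus plus protein from the transgene. Its relative abundance is R = (band / loading control) / (wild-type band / wild-type loading control). Since this construct encodes none of the second protein, R for that protein reports what the mutant chromosomes supply, and the gap left to fill is 1 − R.

A gap can open when a mutation destabilizes a shared message or disturbs its translation. In that case, restoring one gene may give viable but impaired animals, and the reference needs both coding sequences.

Your blots put R at about 1, both before rescue and in the adult tissue of interest. The gap is therefore about zero. This allele spares its partner, so go ahead with the single-gene construct.

Finish with the usual checks for a rescued line. Score all emerging adults for visible defects, control for the insertion site and copy number, and compare grooming with wild type of matching background, age and sex. If they agree, use the stock.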